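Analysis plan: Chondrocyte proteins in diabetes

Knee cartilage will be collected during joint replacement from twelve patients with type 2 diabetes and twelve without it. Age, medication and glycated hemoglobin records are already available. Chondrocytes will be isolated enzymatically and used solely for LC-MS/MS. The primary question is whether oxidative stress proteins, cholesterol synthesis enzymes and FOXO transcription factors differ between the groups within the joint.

An analysis of conventionally isolated cells could mistake different reactions to digestion for differences in the joint, because isolation shifts all three protein classes. Faster processing with translation inhibitors would still permit signaling and loss of short-lived proteins.

Fresh fragments will therefore be fixed first, in 0.1% paraformaldehyde for 2 hours at 4°C. After PBS washing, cells will be released at 37°C using 0.1% pronase for 1 hour and 0.1% type I collagenase overnight. Washed cells will undergo SDS lysis, S-Trap processing and data-independent acquisition, with approximately 7,000 proteins expected.

A preliminary check will compare halves of several specimens fixed before or after digestion, using paired tests. We will proceed if prior fixation preserves BNIP3 and CDKN1C and markedly lowers HMOX1, NOS2 and MMP3. Otherwise, we will fix smaller fragments more promptly.

Patient groups will be compared on log2 intensities, adjusting for age, with thresholds of 1.5-fold and Benjamini-Hochberg adjusted P below 0.05. Without an undigested reference, abundances will be treated as approximations, and surface proteins will be flagged for possible cleavage.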